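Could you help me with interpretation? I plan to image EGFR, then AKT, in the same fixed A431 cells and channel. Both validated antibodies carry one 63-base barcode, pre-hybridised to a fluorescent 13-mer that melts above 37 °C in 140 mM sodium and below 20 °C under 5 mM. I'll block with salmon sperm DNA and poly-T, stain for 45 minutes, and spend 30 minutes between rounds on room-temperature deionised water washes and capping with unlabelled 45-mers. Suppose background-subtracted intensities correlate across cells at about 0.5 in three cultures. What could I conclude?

My first question is whether leftover EGFR fluorescence could be counted as AKT. EGFR is very abundant in A431 cells, so if its signal were tenfold brighter, roughly 5% carryover could generate this correlation. However, repeated deionised water washes should take sodium far below 5 mM, leaving the 13-mer well above its melting temperature. Such a short strand should dissociate quickly and wash away, so I expect much less residue than that. Capping then keeps second-round strands off the old barcodes, provided that the cap covers their binding site. An image taken before AKT staining would cheaply confirm the erasure.

I also wonder what else the two signals share. Larger cells contain more of most proteins, which could supply much of a correlation of 0.5 in integrated intensities. That would still be real covariation, but I would adjust for cell size before calling it specific.

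I would conclude that EGFR and AKT levels covary moderately across these cells, with about a quarter of the variance shared if this is a Pearson correlation, and that carryover is an unlikely explanation. I could not conclude that EGFR activates or regulates AKT, which would need phospho-AKT measurements and a perturbation.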